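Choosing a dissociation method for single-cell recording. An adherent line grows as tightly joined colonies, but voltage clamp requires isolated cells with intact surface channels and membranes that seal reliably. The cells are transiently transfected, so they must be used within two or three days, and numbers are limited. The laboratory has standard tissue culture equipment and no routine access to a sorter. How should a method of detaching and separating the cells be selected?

Choose the gentlest treatment that gives enough single cells, and judge it by seals and current. I would start with Accutase followed by sparse replating on coverslips, because it usually separates colonies well, is relatively kind to surface proteins and needs no sorter.

Transfect subconfluent cells with a fluorescent marker and dissociate about 24 hours later. Rinse twice with calcium-free, magnesium-free PBS to loosen the junctions, then add about 0.5 mL Accutase per 35 mm dish for 5 to 10 minutes at 37°C. Wait until cells round up within the colonies, since forcing sheets apart damages membranes. Add medium, triturate five to ten times with a 1 mL tip and plate roughly 5,000 to 10,000 cells per 12 mm poly-lysine coverslip. Record two to six hours later, before they divide and rejoin. You only need a few dozen isolated fluorescent cells per coverslip, so tolerate some clumps and skip the strainer, which loses cells.

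If colonies stay intact, precede the enzyme with five minutes in 0.5 mM EDTA, or switch to TrypLE or 0.05% trypsin with EDTA for two to five minutes. Trypsin separates well but can cleave channels, so allow overnight recovery and accept some pairs. If the channel is known to be protease sensitive, as hERG and ENaC are, try EDTA alone for 10 to 15 minutes, although it leaves more clumps. Should every method harm the current, seed sparsely, transfect on the coverslips and patch the remaining single cells without lifting them.

If cells bleb and will not seal, pipette less. In the eHAP derivative BeHAPe, both shear and fresh medium promote blebs, so it helps to replace most trituration with a 10 µm mesh and use conditioned medium, filtered from a culture kept confluent for a week. The benefit in other lines is untested, so try it on spare cells first.

To decide, compare two or three methods on untransfected cells first, scoring single cells and gigaseals over about ten attempts each. Then spend transfected cells on the best two, comparing current density and kinetics. Lifting one well on each recording day will stretch a single transfection across your whole window.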